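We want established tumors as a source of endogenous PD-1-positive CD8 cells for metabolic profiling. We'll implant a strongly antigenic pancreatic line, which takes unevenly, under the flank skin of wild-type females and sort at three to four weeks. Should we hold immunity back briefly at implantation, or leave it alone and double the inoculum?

**Best answer:** The cells you hope to collect can destroy the place you collect them from. When a response removes its own stimulus, little remains to study later, whereas a delayed response meets a target that has already settled in.

Early CD8 cells can reject even a doubled inoculum, leaving you short of tumors to sort. So take the first route.

Give 200 µg of depleting anti-CD8 intraperitoneally at inoculation, once only. This can yield tumors in every mouse, though the evidence comes from one model. By about three weeks, CD8 cells return, infiltrate abundantly and express exhaustion markers, probably because antigen outlasts the antibody. Confirm recovery in blood before sorting.

Should you later profile cells after immunotherapy, add undepleted treated mice and stain for CD103, since interrupting the implantation response can prevent cures by radiation plus anti-CTLA4.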